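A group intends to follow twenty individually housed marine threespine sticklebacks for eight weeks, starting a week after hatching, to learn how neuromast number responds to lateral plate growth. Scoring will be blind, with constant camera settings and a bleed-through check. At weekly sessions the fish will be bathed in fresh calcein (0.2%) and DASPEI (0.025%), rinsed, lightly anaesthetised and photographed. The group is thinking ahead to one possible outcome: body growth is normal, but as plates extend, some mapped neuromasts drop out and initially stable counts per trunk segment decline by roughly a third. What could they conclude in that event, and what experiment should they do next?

A spot in these photographs marks a place where DASPEI reached living hair cells, accumulated in them and emitted light that reached the camera. The group wants a missing spot to mean a missing neuromast. That holds only if every surviving organ remains accessible, takes up dye and stays visible as bone develops around it. Plate growth could change each of those conditions, so the variable under study may also alter the detection of the response.

Blind scoring and constant settings rule out observer expectation and camera adjustments, while the bleed-through check addresses calcein being mistaken for DASPEI. Normal growth argues against general ill health. Because mapped organs disappear and counts are per segment, the decline is not simply neuromasts spreading apart on a larger fish. None of this shows that an unlabelled organ has gone. It could be recessed or covered by bone and skin, or its hair cells could have stopped taking up dye.

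Repeated staining is a further risk. Calcein binds calcium, on which hair cell transduction depends, and weekly dye exposure and illumination might cause cumulative injury. Stable early counts argue against an immediate effect, but not a delayed one that coincides with plate growth. The group could therefore conclude only that about a third fewer neuromasts are detectable with DASPEI as plates extend. Manipulating plate development next would be premature, since fewer plates could preserve the counts whether bone destroys neuromasts or merely hides them.

The next experiment should examine the vacated positions without relying on live dye uptake. After a final imaging session, they should fix the fish and section those sites, staining for hair cells and supporting cells, with still-visible neuromasts as positive controls. Siblings of the same size that were never stained should be processed alongside. If the organs persist, the decline reflects concealment or lost uptake. If they are missing only in repeatedly imaged fish, the procedure is implicated. If both groups lack them where plates have extended, the loss is real, and manipulating plates becomes worthwhile.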